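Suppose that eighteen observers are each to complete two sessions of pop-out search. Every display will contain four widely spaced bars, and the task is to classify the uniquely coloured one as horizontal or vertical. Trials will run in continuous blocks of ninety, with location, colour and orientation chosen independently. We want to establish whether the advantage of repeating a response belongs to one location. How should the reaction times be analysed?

In a continuous series, each measurement has many predecessors. To say that their influence is confined to one place is to say that it is missing elsewhere at every relevant delay, and the most recent event cannot speak for the rest.

Here the predecessors are earlier keypresses. The latest can save tens of milliseconds at the same location and virtually nothing at others, while those from two or more trials ago do carry over to others. Why is unknown, and the finding is not yet well established. Still, comparing only successive trials risks declaring a strict boundary that older responses cross.

We therefore begin with the unfiltered sequence. For lags one to eight, we code response match, colour match, distance between targets, and what then occupied the current target's location. One mixed regression takes all lags together, with response-by-location interactions. From it we estimate the benefit at other locations for lag one and for an older window fixed beforehand, and test the difference. A claim of strict specificity needs both confidence intervals to exclude a meaningful benefit.

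We then fit three models of fading response history, with full transfer, no transfer and transfer that weakens with distance. We rank them by AIC and check their predictions, lag by lag, on held-out blocks.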